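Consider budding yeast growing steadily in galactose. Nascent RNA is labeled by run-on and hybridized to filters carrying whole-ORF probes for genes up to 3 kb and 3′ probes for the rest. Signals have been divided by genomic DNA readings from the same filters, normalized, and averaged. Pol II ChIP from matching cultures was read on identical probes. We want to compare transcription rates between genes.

Dividing by DNA removes probe efficiency, but cannot remove effects of RNA labeling. Label is skewed toward 3′ ends, possibly because polymerases advance during the reaction, so let the distortion b depend on both length L and probe class c.

Express both assays as z-scores of log2 signal over shared genes, and write:

run-on z = T(L) + b(L,c) + gene-specific term.

Here T is the real length trend. ChIP lacks run-on labeling, so assume:

ChIP z = T(L) + its own gene-specific term.

Lowess smoothing against length within one class, starting at a 20% span, averages away the individual terms. Therefore:

b(L,c) = run-on curve − ChIP curve.

Restoring the run-on log2 mean and standard deviation gives:

corrected log2 rate = (run-on z − b) × SD + mean.

Because run-on declines more steeply than ChIP, b varies within each class. No constant shift at 3 kb can remove it, and short genes would remain overrated. Subtracting curves also preserves individual differences, which matters because ChIP includes inactive polymerases.

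Support comes from a single platform, so plot your own curves. If they coincide, nothing needs subtracting.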